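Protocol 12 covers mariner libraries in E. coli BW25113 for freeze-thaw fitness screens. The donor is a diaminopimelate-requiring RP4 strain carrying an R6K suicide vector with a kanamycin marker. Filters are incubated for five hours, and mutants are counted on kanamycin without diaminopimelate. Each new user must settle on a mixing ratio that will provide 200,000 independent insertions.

1. Use a transposon that expresses trbK in BW25113. The plain vector cannot block repeat mating, so ten donors per recipient can kill cells you need.
2. Prepare triplicate filters at 1:1 and 10:1, with and without trbK, to show what protection contributes. Keep recipient input constant.
3. Include recipient-only filters, and also plate everything without kanamycin or diaminopimelate. A shortfall against those controls measures lost recipients.
4. Pick the ratio by kanamycin-resistant cells per filter. Percent resistance can look excellent even when most recipients have died.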